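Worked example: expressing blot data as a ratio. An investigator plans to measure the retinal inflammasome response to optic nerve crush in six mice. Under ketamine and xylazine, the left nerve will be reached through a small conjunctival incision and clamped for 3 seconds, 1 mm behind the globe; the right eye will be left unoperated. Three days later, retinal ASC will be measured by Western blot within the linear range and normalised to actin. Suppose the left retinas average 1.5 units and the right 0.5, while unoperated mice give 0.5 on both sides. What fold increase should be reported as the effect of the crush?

A fold change is the treated value divided by the appropriate baseline, so the first step is to decide whether the right eye provides that baseline. Injury to one optic nerve can sometimes provoke a response in the opposite retina, which would shrink the ratio. Here the right retinas read 0.5, exactly as in unoperated mice, so there is no sign of this. The unoperated animals also show that left and right start out equal, and both eyes of each operated mouse share the anaesthetic.

Only the left eye undergoes the incision, however, so one might ask whether the surgical approach raises ASC on its own. For that to matter, a small conjunctival wound would have to produce substantial inflammation inside the retina three days later. The approach stays outside the globe, and the retina is dissected away from the wounded tissue before blotting. The crush, by contrast, directly injures the axons of nearly all the retina's ganglion cells and activates the glia around them. With routine surgery that preserves the blood supply, the incision should contribute little by comparison, and it is unlikely to account for a tripling.

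The signals lie within the linear range and are normalised to actin, so they can be divided directly: 1.5 ÷ 0.5 = 3. In practice, the investigator would calculate the left-to-right ratio for each of the six mice and give the spread along with the average. The same change can be described as 300% of control or a rise of 200%.

The result to report is a threefold increase in retinal ASC three days after crush, relative to the unoperated fellow eye.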